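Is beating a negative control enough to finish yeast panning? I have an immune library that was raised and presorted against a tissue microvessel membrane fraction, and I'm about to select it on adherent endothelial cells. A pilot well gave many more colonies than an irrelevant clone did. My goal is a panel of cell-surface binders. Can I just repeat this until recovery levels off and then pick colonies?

You could end up labeling a pool "cell-specific" when most of its binders recognize extracellular matrix. Tissue membrane fractions can contain matrix, presorting preserves the clones against it, and your monolayer secretes matrix for them to grab. An irrelevant clone binds neither cells nor matrix, so it cannot tell you which you enriched. A final cleanup on plastic or collagen probably won't rescue things, because most matrix antigens aren't there.

**Subtract on your target cells' own matrix in all rounds, from the very first, and count what sticks to each plate.**

1. Allow a week to make matrix. Treat 90% confluent cells with 500 kDa dextran sulfate for 4–6 days. Check what they tolerate, since 5% is reported but much lower doses are also used.
2. Strip the cells without enzymes, for example briefly in 0.5% Triton X-100 plus 20 mM ammonium hydroxide. Rinse extensively and check that matrix is left.
3. Block this plate and an untreated confluent plate for 30 minutes. Use PBS with 1% BSA at 4°C throughout panning.
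4. Gently rock induced yeast on the matrix for two hours, at 0.85 × 10⁶ per cm² and ten times your pool's diversity.
5. Immediately transfer the free yeast, plus two washes, to the live cells. Rock for two hours and wash three times.
6. Harvest by scraping into SD-CAA, plate dilutions, and regrow what's left. Scrape and plate the matrix fraction solely to count it.
7. Work out recovered/applied for each plate. Finish when the cell-to-matrix ratio is comfortably above one and cell recovery clearly tops your negative control.
8. Check clones on both substrates, then as soluble proteins on live cells and tissue. Vessel staining by itself could be basement membrane.

The evidence is narrow, and how much subtraction adds to positive selection is unmeasured. A parallel arm without it would show you. Skip subtraction if your pool's matrix binding is already at background, or if you later want matrix binders.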